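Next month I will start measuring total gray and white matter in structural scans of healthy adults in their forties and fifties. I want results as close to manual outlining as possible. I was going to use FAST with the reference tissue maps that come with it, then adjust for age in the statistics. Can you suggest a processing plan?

Leave out those MNI maps, since initializing with them fits manual outlines worse than using none. Age mismatch is unlikely to be the whole explanation; the remainder could reflect bias in the maps, their alignment or different tissue definitions.

Segment without priors first, because averaging MNI-seeded results preserves some error. Nonlinearly align and average the tissue maps within each decade. Register the matching averages to each person, then rerun with `-A`, `-a` and `-P`, keeping them active throughout. Gray matter improves over the first run, though white shows no clear gain. Report the second run.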